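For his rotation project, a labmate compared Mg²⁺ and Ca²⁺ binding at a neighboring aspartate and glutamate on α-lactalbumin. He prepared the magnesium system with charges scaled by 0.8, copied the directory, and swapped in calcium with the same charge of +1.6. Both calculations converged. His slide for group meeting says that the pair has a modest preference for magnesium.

The preference may have been introduced when he copied the charges. Scaling by 0.8 suits magnesium but can shortchange calcium by some 3 kJ/mol at one carboxylate, and the error for two is not necessarily double. He should fit each system separately to experimental acetate affinities, beginning with +1.6 for magnesium and +1.7 for calcium. Acetate then carries −0.80 and −0.85, respectively, with counterions maintaining neutrality. After rerunning the protein, he should keep the claim only if its preference clearly surpasses acetate's. The calcium value lacks protein validation, so small gaps remain inconclusive.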